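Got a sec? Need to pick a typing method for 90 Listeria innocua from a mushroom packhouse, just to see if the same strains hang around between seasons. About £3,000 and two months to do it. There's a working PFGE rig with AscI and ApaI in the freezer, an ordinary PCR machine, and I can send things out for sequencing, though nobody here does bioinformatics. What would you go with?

I'd use PFGE. It answers your question without bioinformatics, and consumables should fit your budget, whereas sequencing all 90 probably wouldn't.

1. Test both enzymes on a few isolates first, as freezer stocks may have faded.
2. Run all 90 with AscI using the PulseNet Listeria protocol (1% agarose, 6 V/cm, 14°C, 4 to 40 second switching, about 19 hours). Allow eight to ten gels, mixing seasons and including XbaI-digested Salmonella Braenderup H9812 standards.
3. Rerun cross-season matches side by side with ApaI. Some L. innocua clones give no ApaI pattern, so requiring both profiles could hide a resident. If a fresh plug cuts only with AscI while an ApaI control works, record "ApaI non-typeable" and keep the AscI match.
4. Spend what's left sequencing a few matches, especially any resting on AscI alone, with SNP analysis included, if you need firmer evidence.

If the rig lets you down, screen by rep-PCR and sequence representatives, since PCR fingerprints are less discriminating and reproducible.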